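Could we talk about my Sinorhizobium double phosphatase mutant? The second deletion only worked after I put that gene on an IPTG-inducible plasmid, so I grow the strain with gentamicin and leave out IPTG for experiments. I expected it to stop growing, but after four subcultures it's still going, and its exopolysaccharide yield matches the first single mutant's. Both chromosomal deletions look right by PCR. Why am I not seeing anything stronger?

Most likely the promoter leaks enough phosphatase without IPTG that your strain is still effectively the single mutant. Gentamicin keeps the plasmid there, so further subculturing won't help. Needing the plasmid for construction doesn't prove the double needs it to live, so freeze a stock and try curing it.

1. Passage without gentamicin or IPTG, plate, and patch 100 to 200 colonies for gentamicin sensitivity, with the plasmid-carrying single mutant as a control.
2. If you recover plasmid-free doubles, use primers inside the gene to exclude a surviving copy. Sequence them, the parent and the uncured stock, and test extra mutations for suppression by complementation.
3. Remeasure exopolysaccharide and growth in several clones beside wild type and both singles, without gentamicin or IPTG. An unchanged yield would suggest the second phosphatase contributes little here.
4. If only the control loses the plasmid, or cured clones need suppressors, the pair is probably essential. Deplete with a tighter system, using a single-copy construct, weaker ribosome binding site or degradation tag.

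If neither loses it, displace it with an incompatible plasmid carrying another marker.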